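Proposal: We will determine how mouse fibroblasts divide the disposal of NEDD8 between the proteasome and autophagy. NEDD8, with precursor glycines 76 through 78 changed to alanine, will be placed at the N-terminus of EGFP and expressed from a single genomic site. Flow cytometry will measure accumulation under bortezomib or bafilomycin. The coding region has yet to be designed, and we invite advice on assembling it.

Review: The aim depends on a tag reporting faithfully while attached to another folded domain. Such a partner can reduce the light that each molecule gives, in which case large changes in abundance make only small changes in signal.

This pair has that problem. In mammalian cells, NEDD8 joined straight onto EGFP's N-terminus gives roughly a fifth of the expected fluorescence, probably because folding or chromophore maturation suffers. With the simplest assembly, the authors would underestimate the proteasome's contribution and could miss autophagy altogether.

I recommend an eight-residue spacer between the domains, which restores fluorescence and leaves degradation rapid. The evidence covers just one spacer in one mouse line, so two candidates would be prudent. A lysine in the spacer is no reason to reject it.

Each candidate should be validated in these fibroblasts. Treat with the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours, then analyse matched samples by flow and by GFP blot within the linear range. Divide the increase in mean fluorescence by the increase in band intensity, and redesign any candidate that falls severalfold below a known fluorescent, destabilized GFP on the same blot. Confirm a short half-life by cycloheximide chase, and verify any negative bafilomycin result by blotting.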